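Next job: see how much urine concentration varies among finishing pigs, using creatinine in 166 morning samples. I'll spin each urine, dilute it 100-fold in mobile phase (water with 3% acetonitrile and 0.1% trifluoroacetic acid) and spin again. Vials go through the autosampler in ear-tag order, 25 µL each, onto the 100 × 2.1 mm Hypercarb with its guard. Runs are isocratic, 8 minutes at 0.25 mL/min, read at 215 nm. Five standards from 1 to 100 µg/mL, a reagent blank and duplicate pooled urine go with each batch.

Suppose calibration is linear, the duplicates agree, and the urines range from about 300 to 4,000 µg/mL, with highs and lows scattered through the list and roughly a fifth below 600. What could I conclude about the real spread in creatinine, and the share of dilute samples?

Porous graphitic carbon retains small polar molecules such as creatinine, and peak area at 215 nm tracks concentration. After 100-fold dilution, these urines contain 3 to 40 µg/mL, comfortably within the standards.

Could a strong sample inflate the weak one after it? Protonated creatinine is only modestly retained, and each run passes 2 mL, roughly eight column volumes, so little should linger. The extremes also differ only 13-fold. At a rough injector carryover of 0.1%, a 4,000 µg/mL urine would raise a following 300 to 304. Even 1% would add only 40 in that worst pairing, and less after a typical sample, moving just the odd borderline urine across 600.

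The spread is therefore real. Morning creatinine varies about 13-fold among these pigs, from 300 to 4,000 µg/mL. About 33 of the 166 samples are dilute by the 600 µg/mL cutoff, a share of 20% with a rough 95% confidence interval of 14 to 26%.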